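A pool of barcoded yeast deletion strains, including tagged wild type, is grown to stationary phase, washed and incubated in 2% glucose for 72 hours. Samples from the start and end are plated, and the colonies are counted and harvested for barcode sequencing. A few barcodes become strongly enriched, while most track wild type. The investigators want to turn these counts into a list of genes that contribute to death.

Every barcode was selected at 110 mM glucose, about ten times what full killing typically needs. To see why that matters, let f be a strain's read fraction and N the pool's viable count. Assuming comparable regrowth, survival at dose d is

S(d) = (f_final × N_final) / (f_initial × N_initial).

Protection is therefore

P(d) = log10 S_mutant(d) − log10 S_wild(d).

For two doses on the killing plateau, the wild-type terms are equal, so

P(low) − P(high) = log10[S_mutant(low) / S_mutant(high)].

Wild type has cancelled out. Its equal death at both doses says nothing about this difference, which can approach three logs. Deeper sequencing only refines P(high), so P(low) must be measured.

Titrate wild type between 0 and 110 mM at the pool's density, and locate the beginning of the plateau, verifying that it is not the plating floor. Split replicate pools between that concentration and 110 mM, confirm that glucose remains, and estimate the difference with a confidence interval for each strain. Because the evidence comes from individual cultures of one background, verify dose-dependent hits individually.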